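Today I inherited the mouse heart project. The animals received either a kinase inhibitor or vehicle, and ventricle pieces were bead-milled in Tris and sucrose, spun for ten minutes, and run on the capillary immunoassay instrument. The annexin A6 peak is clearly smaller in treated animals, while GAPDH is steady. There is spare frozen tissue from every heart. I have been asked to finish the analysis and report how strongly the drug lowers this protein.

What actually went into the capillaries? Only supernatant, from a buffer with no detergent. Annexin A6 binds membranes, and even a slow spin brings some membranes down. If the drug sends more of it into that pellet, the peak could halve with nothing lost from the heart. Steady GAPDH cannot reassure me, since it is mostly soluble, and more mice would only repeat the bias.

1. The total matters most. I will homogenize and boil spare tissue in SDS buffer, skip the clearing, and compare equal tissue equivalents. If that material is unsuitable for the capillaries, I will use a gel.
2. I will mill matched pieces in the original buffer, save some input, and spin the rest immediately under the old conditions, noting the g-force.
3. I will resuspend each pellet to the volume of its supernatant, boil both in sample buffer, and run equal volumes. Equalizing protein mass would distort the proportions.
4. If smaller membranes matter, I can spin the supernatant successively faster, matching volumes each time and identifying fractions with compartment markers.
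5. From the first pellet and supernatant I will calculate p = P/(P + S), after confirming that P + S roughly recovers the equivalent input.

Provided GAPDH partitions alike in both groups, the treated-to-vehicle ratios should obey:

supernatant ratio = total ratio × (1 − p_drug)/(1 − p_vehicle).

A lower total with unchanged p means less protein. An undiminished total with higher p means redistribution, and I could find both effects together. Aggregates and unbroken tissue sediment too, so I must check that milling was comparable and image sections against a membrane marker before claiming recruitment.

I have no trustworthy value of p to borrow for heart, so I will measure it in independent preparations. The old numbers stand if it is negligible or equal between groups.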